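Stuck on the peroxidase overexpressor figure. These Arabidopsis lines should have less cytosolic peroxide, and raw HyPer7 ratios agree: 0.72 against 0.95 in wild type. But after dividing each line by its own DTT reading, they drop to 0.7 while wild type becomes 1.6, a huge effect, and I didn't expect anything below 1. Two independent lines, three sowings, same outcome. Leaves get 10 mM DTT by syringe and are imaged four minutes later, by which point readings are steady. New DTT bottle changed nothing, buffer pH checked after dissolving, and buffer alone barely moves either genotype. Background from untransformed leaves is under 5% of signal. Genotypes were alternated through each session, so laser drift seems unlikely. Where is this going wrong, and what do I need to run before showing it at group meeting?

The problem is the DTT reference. Working backwards, DTT takes wild type from 0.95 to about 0.59, but takes the overexpressors from 0.72 up to about 1.03. That cannot be a fully reduced endpoint, and dividing by it inflates the effect.

DTT can oxidise HyPer7 in leaves with extra peroxidase, probably because adding reductant to already reduced cells provokes peroxide production (reductive stress), though the mechanism is uncertain. If yours is a haem peroxidase, there are two other plausible routes: class III enzymes can oxidise thiols and generate peroxide, while ascorbate peroxidase can be inactivated by thiols, weakening removal of the peroxide made by DTT autoxidation. Generation better explains overshooting wild type. HyPer7 oxidises quickly and is reduced slowly by DTT, so a steady reading may just reflect that balance. Less likely, DTT creates a fluorescence background specific to the overexpressors, which untransformed leaves would miss.

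First check your existing channels. Assuming a 488/405 ratio, real oxidation should raise 488 and lower 405. Then run both genotypes with buffer, 10 mM DTT, and DTT plus about 1,000 U/ml catalase, using five or six leaves each and following them from before infiltration to 20 minutes. Find the ceiling in separate leaves with 0.1 to 10 mM peroxide, read at about three minutes. Confirm saturation, since extra peroxidase can suppress the response. If catalase blunts the DTT rise, extracellular peroxide is contributing, although no rescue leaves an intracellular source possible. Include DTT-treated overexpressors without the sensor, if you have them, to settle the background question.

For a replacement reference, apply wild-type endpoints to every line if the ceilings are similar, and label the scale as wild-type-referenced. Otherwise, report ratios relative to wild-type mock. Cytosolic ascorbate peroxidase without DTT can also provide a floor, but your lines rest above 0.59, so they aren't at it.

At group meeting, show the raw ratios by line and sowing, with the DTT response in its own panel. You can present that now: 0.72 against 0.95 is consistent with less cytosolic peroxide, though it doesn't give a fold change in concentration.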